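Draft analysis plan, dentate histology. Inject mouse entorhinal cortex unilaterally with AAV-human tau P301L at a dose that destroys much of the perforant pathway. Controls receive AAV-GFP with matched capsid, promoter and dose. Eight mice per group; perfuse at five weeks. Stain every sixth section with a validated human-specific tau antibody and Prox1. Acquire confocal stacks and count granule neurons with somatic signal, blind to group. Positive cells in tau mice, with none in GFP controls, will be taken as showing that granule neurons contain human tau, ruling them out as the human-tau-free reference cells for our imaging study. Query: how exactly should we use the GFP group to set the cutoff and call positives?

The GFP group can define a cutoff only if its background resembles that of the tau group. It matches surgery, capsid and dose, but it will not have lost much of its perforant pathway. Degeneration brings gliosis, autofluorescent debris and possibly leakage of endogenous IgG, which an anti-mouse secondary would detect if your primary is a mouse antibody. Validation against mouse tau does not exclude those signals.

Some other concerns seem smaller. Tau-filled axons lie mainly in the molecular layer, and confocal stacks with Prox1 should separate them and most glia from granule cell bodies. Vector reaching granule cells would confound a claim of protein transfer, but you only ask whether they contain human tau, so the route does not matter. The opposite hemisphere is not a clean blank either, because it has much less injury and can receive crossed projections.

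Real human tau in some granule neurons is quite plausible. Still, I see a moderate risk that a threshold taken only from GFP mice would count injury background as tau, so I would use that group as a lower bound and add one control: adjacent sections from each tau mouse, stained with a matched irrelevant antibody in place of the tau primary.

With acquisition settings fixed and GFP kept out of the tau channel, measure background-subtracted cytoplasmic intensity around Prox1-positive nuclei. Take a prespecified upper limit, say the 99.9th percentile, from the GFP mice and from the lesioned control sections, and use whichever is higher. Call a cell positive only if it exceeds that value within the soma in consecutive optical planes. Compare positive fractions by mouse, remembering that this cutoff admits about one false call per thousand cells. If tau staining clearly exceeds both controls, reject granule neurons as your reference. If the lesioned control sections look similar, the signal is not evidence of human tau.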